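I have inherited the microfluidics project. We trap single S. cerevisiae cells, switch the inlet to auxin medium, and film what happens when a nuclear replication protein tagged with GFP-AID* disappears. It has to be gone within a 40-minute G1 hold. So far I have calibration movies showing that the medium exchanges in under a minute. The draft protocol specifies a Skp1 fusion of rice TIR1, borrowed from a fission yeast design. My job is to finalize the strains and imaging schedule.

Fast medium exchange will not help if the receptor is the slow step. Attaching Skp1 ought to help the ligase form, but the benefit in fission yeast does not reliably carry over. In budding yeast I should expect the fusion to take a couple of hours over a nuclear protein, against some 20 minutes for TIR1 alone. Cells could leave the hold with protein remaining, and I might wrongly call it dispensable.

I will therefore use TIR1 alone, moderately expressed, and accept that resting levels may fall by around 30%. To see what I am actually paying, I will load a neighbouring chamber with tagged cells lacking any receptor. Before auxin, one minus the ratio of background-subtracted signals, receptor over control, gives the leak. I also need uninduced cells to cycle like untagged ones.

Then both chambers get 1 mM NAA, with a frame every three minutes and each cell normalized to its starting brightness. My expectations rest on sparse reporter data, so a third chamber will hold the fusion in the pilot.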